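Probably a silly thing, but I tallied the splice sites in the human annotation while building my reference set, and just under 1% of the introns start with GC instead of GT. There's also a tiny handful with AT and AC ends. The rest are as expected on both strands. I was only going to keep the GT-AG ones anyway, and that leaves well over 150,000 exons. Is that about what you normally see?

Yes, that's what you should see. About 99% of human introns are GT-AG, a little under 1% are GC-AG, and roughly 0.1% are AT-AC. Getting the expected ends on both strands is also good evidence that your coordinates and reverse complementing are right.

The exceptions are mostly real. GC-AG introns are removed by the ordinary major spliceosome, while AT-AC introns mostly use the minor one. Keeping only GT-AG is a common, sensible choice for a reference set, and 150,000 exons is plenty for most purposes. Just record the filter, and remember that a model trained on this set will tend to miss or underscore genuine GC donors.

As you filter, check both flanking introns for each internal exon, and deduplicate by chromosome, coordinates and strand so that exons shared between transcripts count once. If you later draw decoys from introns, exclude overlaps using the full annotation, so the real exons you dropped don't end up among your negatives. Otherwise, carry on as planned.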